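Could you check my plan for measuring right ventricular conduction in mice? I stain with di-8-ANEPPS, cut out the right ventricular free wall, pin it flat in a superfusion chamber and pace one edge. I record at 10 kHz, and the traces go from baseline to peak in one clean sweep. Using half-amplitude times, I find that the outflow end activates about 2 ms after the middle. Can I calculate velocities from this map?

Yes, you can. Half-amplitude timing becomes misleading when a fast upstroke is followed by a slow climb, which raises the peak and delays the midpoint. That happens over the right ventricle of intact mouse hearts paced from the left, probably because the septum contributes light through the thin wall. Your preparation has no septum beneath it, and your well-resolved traces rise in a single phase. Keep your 50% times and read the 2 ms as a real difference in arrival. Calculate velocity as usual, dividing distance along the direction of propagation by travel time.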